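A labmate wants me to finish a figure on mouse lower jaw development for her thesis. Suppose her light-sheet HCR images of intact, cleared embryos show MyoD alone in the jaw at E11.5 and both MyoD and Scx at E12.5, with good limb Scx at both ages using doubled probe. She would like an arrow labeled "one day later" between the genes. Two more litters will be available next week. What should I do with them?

I'll freeze E11.5 embryos unfixed in OCT, cryosection the jaw, and run HCR for both genes on the slides for confocal imaging without clearing. That preparation reveals low facial Scx at an age when whole-mount jaws look empty, even with extra probe and bright limbs. Her blank jaw therefore can't justify the arrow.

I'll require signal above a no-probe slide at matched settings, located in the lower jaw itself. If both genes qualify, the caption will say "at or before E11.5 on fresh-frozen sections." The arrow stays out, and I'll take the second litter younger.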